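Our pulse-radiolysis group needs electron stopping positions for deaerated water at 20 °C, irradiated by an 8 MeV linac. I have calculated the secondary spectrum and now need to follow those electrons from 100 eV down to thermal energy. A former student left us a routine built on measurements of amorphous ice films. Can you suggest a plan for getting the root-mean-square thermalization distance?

Most people would keep the ice elastic values and deflect isotropically, but that lets electrons hold their direction too long in liquid water. Although it handles momentum transfer correctly, it can exaggerate distances severalfold below 20 eV, where most of your secondaries begin. Boosting the values until radiolysis fits leaves errors at lower and higher energies.

Rebuild the elastic routine around liquid-microjet mean free paths, with σ_el = 1/(nλ_el) and n = 33.4 nm⁻³. Take the differential cross sections from the same source, invert the cumulative (dσ/dΩ)sin θ for each polar angle, and spread azimuths evenly. Make sure σ_el(1 − ⟨cos θ⟩) returns the liquid momentum-transfer value. Your student's vibrational losses can stay.

Next, run 8–14 eV electrons, followed by your whole spectrum, and compare with the roughly 7–8 nm inferred from radiolysis kinetics. A Gaussian spur width needs multiplying by √3 to become a root-mean-square distance.

Outcomes have been uneven across groups, so also test the same settings against photoinjection distances below 2.5 eV before trusting your answer.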